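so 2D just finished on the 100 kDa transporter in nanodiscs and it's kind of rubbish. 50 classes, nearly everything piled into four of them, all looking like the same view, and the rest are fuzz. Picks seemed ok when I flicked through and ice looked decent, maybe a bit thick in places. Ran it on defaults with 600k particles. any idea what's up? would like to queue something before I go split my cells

Most likely the classification has collapsed because the signal is weak and the nanodisc dominates alignment, which is common at 100 kDa on defaults. Assuming cryoSPARC, queue it again with 150 to 200 classes, 40 online-EM iterations, a batch size of 400 per class and force max over poses/shifts off. Set the circular mask about 20% wider than the particle, limit resolution to 6 to 8 Å and bin to around 2 Å per pixel. In RELION, try 200 classes with VDAM and ignore CTFs until the first peak.

Queue a second copy using only micrographs with thinner ice and CTF fits better than about 4 Å. If that one is much better, thick ice is the problem, so carry on with that subset.

When you're back, look for side views, meaning a bar of membrane with protein crossing it or sticking out. Featureless discs suggest empty nanodiscs or poor alignment, so reclassify those four classes on their own before discarding them. If you get sharp protein detail but still only one view, check whether the picker missed side views, and repick with an elliptical blob or Topaz.

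If one view persists after that, it's preferred orientation, and you'll want a 30° tilt or new grids. If everything stays blurry even in thin ice, check nanodisc occupancy and consider a Fab as an alignment marker.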